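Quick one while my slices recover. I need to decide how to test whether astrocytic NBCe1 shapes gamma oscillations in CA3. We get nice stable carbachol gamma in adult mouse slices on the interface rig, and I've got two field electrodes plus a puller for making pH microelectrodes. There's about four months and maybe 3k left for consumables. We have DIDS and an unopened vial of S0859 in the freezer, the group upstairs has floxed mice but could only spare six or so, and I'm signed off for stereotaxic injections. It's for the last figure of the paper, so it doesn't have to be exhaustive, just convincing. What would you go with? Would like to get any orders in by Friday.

I'd use the six floxed mice for a local astrocytic knockout and skip both drugs. Gamma depends on GABA-A inhibition, which S0859 can block at 50 µM, so it could disrupt the rhythm regardless of NBCe1. DIDS also affects anion exchangers and GABA-A receptors, and neither drug can establish an astrocytic role.

Inject AAV5-GfaABC1D-Cre with a fluorescent tag into one CA3 and a reporter-only control into the other, so each mouse is its own control. Start with about 300 nl at 1e12 vg/ml, at the level you normally slice, and wait four to six weeks. Cre can leak into neurons, so choose a neuron-detargeted version if one is stocked.

Record both hemispheres side by side, blinded, comparing gamma power and peak frequency with mouse as the n. Power varies widely, so average three or four slices per side and expect to resolve only a large effect. Record extracellular pH too, since altered pH shifts and gamma on the Cre side would be your most convincing result. Fix the slices to check NBCe1 loss and specificity.

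While the virus expresses, get the pH electrodes working in wild types. If the knockout falls through, those recordings would support a narrower claim about pH shifts during gamma. S0859's GABA-A potency in slices is uncertain, so to use it as a fallback, first have someone patch-test isoguvacine responses in TTX at your dose and exposure time.

Before Friday, confirm that the mice are homozygous, then order both viruses ready-made and a knockout-validated antibody, which should fit your budget.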